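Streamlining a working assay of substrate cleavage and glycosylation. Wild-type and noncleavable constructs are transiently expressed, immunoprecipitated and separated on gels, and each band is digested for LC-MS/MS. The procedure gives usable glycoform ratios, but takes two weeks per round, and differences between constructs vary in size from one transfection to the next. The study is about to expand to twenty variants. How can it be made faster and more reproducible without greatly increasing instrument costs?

I'd replace transient transfection with stable inducible pools and move routine measurements to quantitative blots, saving MS for the informative variants. Variable expression is the likeliest source of scatter, because excess substrate can saturate the processing enzymes.

1. Put all variants into one genomic site, using Flp-In T-REx or a similar system, with a different tag at each end. Allow four to six weeks once, then fix the induction time and dose near endogenous expression.
2. Run three independent inductions in multiwell plates, with wild-type and noncleavable controls in every batch.
3. Measure the cleaved fraction directly in lysates by two-color fluorescent blotting. Screen glycosylation by mobility shift or a suitable antibody or lectin after magnetic-bead IP.
4. Where you need glycoform ratios, digest on beads or by SP3 in plates and run a short targeted method on your known glycopeptides. Randomize injections and include a pooled reference. Expect roughly three or four days from harvest.

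Skipping the gel merges precursor and product. If you need their glycoforms separately, use sequential capture through the two tags after denaturation, or retain band excision for those variants. Before scaling up, confirm that the new workflow reproduces your existing ratios on split samples.

If one enzyme both cleaves and glycosylates your substrate, as OGT does HCF-1, a cleavage-site substitution can itself lower nearby glycosylation, probably by trapping the enzyme. In that case, include a docking mutant and a site deletion as noncleavable controls when you make the pools. A decrease confined to cleavage-site substitutions points to a mutation artifact.

If each variant will only be tested a few times, stable lines may not repay the setup. Instead, transfect less plasmid, topped up with carrier DNA, and compare only samples with similar expression.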